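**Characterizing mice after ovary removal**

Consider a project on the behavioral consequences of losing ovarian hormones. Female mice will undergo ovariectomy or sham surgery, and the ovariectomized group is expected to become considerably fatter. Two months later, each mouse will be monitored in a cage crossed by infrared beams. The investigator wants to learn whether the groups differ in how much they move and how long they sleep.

An activity cage produces a count whenever an animal interrupts a beam. Software converts this movement record into estimated sleep, usually by adding up intervals of at least 40 seconds without a count. That conversion is validated in healthy lean mice.

In male C57BL/6J mice with diet-induced obesity, it fails to recover the additional one to two hours of daily sleep established by EEG. The counts fall, yet the calculated sleep does not show the excess. Thresholds of 20, 30 and 50 seconds fail as well. Females that gain fat after surgery lie outside this evidence, so their inactivity-based estimates should be considered unvalidated, and similar estimates cannot establish similar sleep.

The two questions therefore need separate measurements. For movement, acclimate the females to single housing for a week and record for three days in 10-second bins. Present locomotor counts by two-hour interval, lighting phase and whole day. For sleep, house the ovariectomized and sham groups alike, record EEG/EMG to separate sleep from motionless waking, and compare their daily EEG totals.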